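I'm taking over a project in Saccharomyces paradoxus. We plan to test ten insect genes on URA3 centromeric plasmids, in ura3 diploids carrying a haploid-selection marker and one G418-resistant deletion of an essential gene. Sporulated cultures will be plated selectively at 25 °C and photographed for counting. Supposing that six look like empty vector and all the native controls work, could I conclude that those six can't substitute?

I would be inferring absence from a pooled measurement whose baseline isn't zero. In any such measurement, something that works poorly can be indistinguishable from something that doesn't work. My baseline is whatever slips through haploid selection, and my faint signal would be deletion spores limping along on an insect protein. The native controls tell me nothing about whether I'd see those. If I'm wrong, I'll have made these genes seem less interchangeable than they are.

In S. cerevisiae, Magic Marker plates can lose around a third of real rescues, including partial ones and even some by the native gene. Masking by background is probably part of it, though that isn't established and other labs' findings vary. I can only suspect the same of its relative, and must check.

So far, then, I could write only "not detected by plating". To go further I'll dissect all six, alongside empty vector and the native gene, on nonselective medium. I'll begin with twenty tetrads each and keep going until about fifteen wild-type spores carry the plasmid. After a week I'll replica-plate everything, including tiny colonies and third survivors. Recurring spores that resist G418, grow without uracil and fail on 5-FOA mean rescue. I'll write "does not complement" only if there are none, the native gene rescues, and no deletion spores survive with empty vector.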